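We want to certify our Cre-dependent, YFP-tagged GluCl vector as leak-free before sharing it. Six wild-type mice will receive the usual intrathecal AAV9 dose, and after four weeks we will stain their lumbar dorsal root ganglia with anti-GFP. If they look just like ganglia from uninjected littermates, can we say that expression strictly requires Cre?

You would be inferring absence with an assay that may struggle to detect presence. When even intended expression sits near the detection limit, a blank sample says little about unintended expression.

Intrathecally delivered GluCl can be too faint to score by antibody even in Cre-positive neurons, probably because little of the tagged channel accumulates. Leaky neurons could therefore look blank, and you would pass on a false assurance.

Keep the injected wild types, but examine them by amplified in situ hybridisation for the tag's mRNA, alongside injected Cre-positive mice. Verify RNA quality with a positive-control probe. Use negative-probe sections to set a threshold at their mean plus two standard deviations, and score about 300 neurons per mouse. Report the percentage above it in each genotype, giving the wild-type figure as your estimate of leak.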